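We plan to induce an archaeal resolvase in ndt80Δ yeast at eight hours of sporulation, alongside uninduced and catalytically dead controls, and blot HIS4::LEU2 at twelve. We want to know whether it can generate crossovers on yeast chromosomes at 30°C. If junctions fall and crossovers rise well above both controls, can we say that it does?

You're comparing against cells that continue to make recombinants, and such comparisons can mislead when the added enzyme takes substrate away from the background pathway. Breaks keep forming in this arrest, and a nuclease probably cuts some early intermediates that would otherwise yield noncrossovers. Its own noncrossovers are then masked, so it can appear crossover-specific without being so.

That may well happen in your cultures, but it damages only a claim that depends on counting noncrossovers. Yours is that the enzyme can generate crossovers at all. Whether it cuts old junctions or young ones, extra crossovers that require its active site answer that question.

So yes, you can. Keep the strains and timing, measure junctions in psoralen-crosslinked, XhoI-digested DNA, score crossovers after XhoI and NgoMIV digestion, and report the increase as crossover formation dependent on the enzyme's catalytic activity.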